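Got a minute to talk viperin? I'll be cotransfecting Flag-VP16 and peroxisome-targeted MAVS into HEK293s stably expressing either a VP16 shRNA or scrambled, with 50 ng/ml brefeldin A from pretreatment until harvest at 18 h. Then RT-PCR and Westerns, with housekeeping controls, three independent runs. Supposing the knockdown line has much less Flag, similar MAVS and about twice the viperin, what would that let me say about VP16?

I start with what differs between the lines. Both receive the same plasmids and drug, and the knockdown has much less VP16. Similar MAVS argues against the obvious artefact, that better transfection or altered plasmid expression simply gave one line a stronger stimulus.

Could the hairpin itself raise viperin? Hairpins can provoke antiviral responses, but the scrambled line carries the same kind of load, and stable expression in HEK293 cells is generally a weak trigger. Brefeldin A should also reduce any amplification through secreted interferon. A sequence-specific off-target effect or a quirk of the line would have to double MAVS-driven viperin, in just the predicted direction, while leaving MAVS unchanged. That is possible, but I find it less likely than relief from a viral protein known to antagonise IRF3-dependent transcription. Since these cells have no VP16 of their own, MAVS plus empty vector in both lines would be an easy confirmation, and I would expect similar viperin.

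I also wonder whether this low brefeldin dose stops all secretion. Leakage would affect a claim of strict interferon independence, but both lines get the same treatment, so it would not undo the comparison.

I would read your result as evidence that VP16 dampens viperin induction by peroxisome-targeted MAVS in these cells, without lowering MAVS abundance. Knockdown restores about twofold, which may understate the full inhibition because some VP16 remains. It would not yet identify the step VP16 acts on or show how much this contributes during infection.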